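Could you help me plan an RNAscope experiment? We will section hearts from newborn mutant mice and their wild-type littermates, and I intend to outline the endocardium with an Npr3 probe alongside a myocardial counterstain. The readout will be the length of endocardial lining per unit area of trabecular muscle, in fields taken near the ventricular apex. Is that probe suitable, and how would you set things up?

Yes, Npr3 suits this job. It causes trouble when the population you want includes valve endothelium, where its RNA is undetected in perinatal mouse heart. Your fields lie at the apex and your measurement concerns the lining of trabeculae. That is chamber endocardium, which does express Npr3.

Fix and section both genotypes in the same way, and match the plane and level of the sections, since oblique cuts change the apparent length of a boundary. Include the usual positive and negative control probes in each run, and process mutants alongside their littermates.

Acquire the images with constant settings, using a rule for field selection that you have written down beforehand. Have someone blind to genotype trace the Npr3-positive lining, with the nuclei and counterstain as guides between puncta. Divide the traced length by the trabecular muscle area in each field, then average within each heart so that the animal is your unit of comparison.

Order the Npr3 probe and run the experiment as you have designed it.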